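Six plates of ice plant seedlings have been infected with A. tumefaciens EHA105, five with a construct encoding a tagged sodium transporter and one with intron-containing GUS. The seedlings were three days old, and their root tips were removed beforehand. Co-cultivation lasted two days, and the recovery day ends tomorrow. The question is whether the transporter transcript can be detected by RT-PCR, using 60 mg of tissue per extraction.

The transgene's share of an extract equals the transgene RNA from expressing cells divided by all the RNA collected. Tissue without expression enlarges only the denominator, so the choice of organ comes first.

Root wounding increases how many seedlings express, possibly by stimulating the bacteria, though that explanation is untested. Expression itself appears mostly in cotyledons, occasionally in hypocotyls, and undetectably in roots by GUS staining. Roots may therefore give no band from a working construct, while whole seedlings probably give a weaker one. It follows that cotyledons alone should be cut off, blotted and promptly frozen.

Pool size is then n = target mass / mass per cotyledon pair. If spare pairs weighed 2 mg, 60 mg would require 30 seedlings. The number contributing is n × p × c, where p is the fraction of seedlings staining and c is the fraction of those with stained cotyledons. Expect p × c near three quarters, with a possibly much smaller fraction of cells expressing.

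These expectations have limited support, so stain the GUS plate's seedlings whole to confirm the organ and obtain p and c.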